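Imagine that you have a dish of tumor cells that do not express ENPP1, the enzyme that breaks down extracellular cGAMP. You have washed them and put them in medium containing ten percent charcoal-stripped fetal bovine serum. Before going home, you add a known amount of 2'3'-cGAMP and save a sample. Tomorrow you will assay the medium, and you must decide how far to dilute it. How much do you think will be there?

Most of it should still be there. Many of you will have reasoned that serum contains ENPP1, that charcoal takes out small molecules, and that the enzyme must therefore still be working. The last step is the weak one. Keeping the bulk of the protein is no promise of keeping a particular activity, and stripped serum can fail to hydrolyze cGAMP. These cells cannot make up the difference.

So treat tomorrow's sample just like tonight's. Divide the concentration you added by the midpoint of your standard curve. With sixty nanograms per milliliter and a midpoint of two, you dilute thirtyfold. Load it neat, expecting only traces, and you will be about thirty times above your target.

If we gave the cells active ENPP1, or mixed in macrophages that carry it, we would expect loss and add some gentler dilutions.

This rests on a report about one commercial serum, and the mechanism is unsettled. Always incubate a well without cells, then divide its final concentration by its initial one. A suitable lot gives a ratio near one.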